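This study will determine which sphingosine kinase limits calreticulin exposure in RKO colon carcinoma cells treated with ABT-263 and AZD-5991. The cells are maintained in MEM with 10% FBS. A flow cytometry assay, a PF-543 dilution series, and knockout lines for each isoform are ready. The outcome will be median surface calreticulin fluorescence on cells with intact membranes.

**Primary condition.** Isoform assignment will rest on cultures treated in 5% delipidated FBS. Ordinary serum provides sphingosine-1-phosphate (S1P), which may stand in for the product of inhibited or deleted SphK1. A micromolar requirement in ordinary serum alone will therefore leave the isoform unassigned.

**Treatment.** Cells will attach for 24 hours, be rinsed, and receive PF-543 with or without BH3 mimetics for 20–24 hours. Lot-matched 5% ordinary FBS will serve as the comparator. The stimulus will be adjusted to a submaximal level in each medium, starting from 0.25 µM ABT-263 plus 0.125 µM AZD-5991 in the delipidated arm.

**Analysis.** The primary endpoint will be fluorescence with stimulus plus 100 nM PF-543, divided by fluorescence with stimulus alone in the same medium. A ratio consistently above one will support the sufficiency of SphK1 inhibition in that medium. A micromolar requirement that survives delipidation, with SphK1 inhibition confirmed, will favor SphK2 or off-target activity.

**Validation.** Because evidence for masking is limited and delipidation removes other lipids, we will restore albumin-bound S1P at the comparator's measured concentration. Knockouts will also be assessed in delipidated serum.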